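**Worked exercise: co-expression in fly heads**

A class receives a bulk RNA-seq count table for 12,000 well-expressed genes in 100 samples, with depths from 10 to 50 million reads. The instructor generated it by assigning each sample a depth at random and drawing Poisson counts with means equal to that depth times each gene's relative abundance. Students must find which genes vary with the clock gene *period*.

Convert to log counts per million, correlate each gene with *period*, and control the false discovery rate as usual.

In laboratory data, many genes' counts are not proportional to library size. Scaling then leaves trends that can invent or obscure correlations, even on one plate, so each normalized gene needs testing against library size and correcting if dependence is present.

These counts, however, were generated in proportion to a randomly assigned depth. Every gene has a log-log slope of one, which scaling reduces to zero. Despite the fivefold range, no gene-wise correction is needed.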